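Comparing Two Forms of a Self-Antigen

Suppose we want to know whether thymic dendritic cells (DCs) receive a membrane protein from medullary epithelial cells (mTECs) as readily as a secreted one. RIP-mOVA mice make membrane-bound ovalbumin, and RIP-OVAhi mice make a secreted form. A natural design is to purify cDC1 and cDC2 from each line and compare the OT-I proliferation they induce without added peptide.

Both DC subsets from both lines stimulate OT-I cells, but the results carry different meanings. In RIP-OVAhi, conventional RT-qPCR detects Ova only in mature mTECs, so DC presentation supports transfer. In RIP-mOVA, it detects Ova across multiple medullary antigen-presenting populations. Although this RNA may be noncoding antisense, the DCs might also be synthesizing what they present.

The comparison therefore begins with an expression survey of each line. Assay sorted cDC1, cDC2 and mature mTECs for Ova and for an epithelial marker that reveals contaminating mTECs. Include nontransgenic samples and reactions lacking reverse transcriptase.

Where contamination cannot account for a DC signal, attempt separate sense and antisense RT-qPCR, controlled by reverse transcription without primer, and locate sense Ova by in situ hybridization with cell markers. The ability of these tests to resolve the RIP-mOVA signal remains unproven.

Compare transfer between the lines only if DCs in both lack detectable transcript or have had sense expression excluded. If only RIP-OVAhi qualifies, report transfer of the secreted antigen and leave the membrane-bound case open.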